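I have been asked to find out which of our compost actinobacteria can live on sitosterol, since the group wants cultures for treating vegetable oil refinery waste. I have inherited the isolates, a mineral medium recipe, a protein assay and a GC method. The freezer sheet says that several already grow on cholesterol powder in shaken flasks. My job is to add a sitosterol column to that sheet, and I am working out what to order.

A flask without growth can mean either that the bacterium lacks the enzymes or that the steroid was supplied in a form it cannot use. The right form depends on the strain and steroid together, so those cholesterol entries cannot tell me that sitosterol powder will work.

I will order both methyl-β-cyclodextrin and tyloxapol, because one may succeed where the other fails. Every isolate gets 0.5 mM sitosterol three ways: alone, with 1% cyclodextrin and with 0.1% tyloxapol. First I should check that it tolerates those levels on a familiar substrate.

Each treatment needs an inoculated flask without sitosterol, whose protein I will subtract, and an uninoculated flask with sitosterol, against which I will measure loss in whole-culture extracts. A repeatable protein gain together with sterol loss in any treatment earns a yes.

Anything still negative gets all three treatments again with an extra growth substrate, although loss there will count only as removal. The evidence for carrier needs comes from few strains and other steroids, so my own flasks must show whether sitosterol behaves similarly.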